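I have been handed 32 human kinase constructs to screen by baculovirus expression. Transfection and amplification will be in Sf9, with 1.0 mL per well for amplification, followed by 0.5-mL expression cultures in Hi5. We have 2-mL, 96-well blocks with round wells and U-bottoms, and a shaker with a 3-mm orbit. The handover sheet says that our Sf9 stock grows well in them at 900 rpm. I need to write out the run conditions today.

That 900 rpm only tells me about healthy Sf9. Infection swells them, and sinking speed follows diameter squared, so a cell 25% wider falls about 1.6 times faster. Both infected Sf9 and Hi5 can settle below roughly 1,200 rpm in these blocks. I will therefore use 1,200 rpm throughout, including amplification, despite my instinct to spare them shear. Since that figure comes from one laboratory, I will check both cell types by counting the upper liquid immediately after stopping and again after resuspension. A higher second count means they were settling.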